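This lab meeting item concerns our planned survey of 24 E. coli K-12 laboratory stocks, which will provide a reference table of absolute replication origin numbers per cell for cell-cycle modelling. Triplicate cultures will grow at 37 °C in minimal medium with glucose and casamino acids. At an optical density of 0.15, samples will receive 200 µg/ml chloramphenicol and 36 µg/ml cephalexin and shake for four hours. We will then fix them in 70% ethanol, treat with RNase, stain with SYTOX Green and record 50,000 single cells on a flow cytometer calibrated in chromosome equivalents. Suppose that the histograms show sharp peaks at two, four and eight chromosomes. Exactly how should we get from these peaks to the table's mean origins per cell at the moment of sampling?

Your peaks count origins at sampling provided that initiation stops, existing forks finish and cells do not divide. Each origin then becomes one complete chromosome, so those conditions need weighing before any averaging.

Could forks have stalled? That would leave smeared or intermediate DNA contents, whereas sharp integer peaks after four hours support completed replication. RNase treatment and your calibration deal with RNA fluorescence and peak assignment.

Could division have continued? Cephalexin blocks septal synthesis promptly, so only cells almost finished dividing should escape. Doublets could mimic eight chromosomes, but you specify single cells.

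Could initiation have continued? Chloramphenicol stops the protein synthesis needed to prepare new rounds, and 200 µg/ml is ample for sensitive strains. Unlike rifampicin, however, it does not block the transcription involved in initiation. Cells that already have enough initiation protein may therefore still fire after the drug is added, though laboratories report mixed results on whether this raises counts above those with rifampicin. Because a cell's origins fire together, this would move it cleanly from two to four or from four to eight. Sharp peaks cannot exclude that risk, and its size could differ among your stocks.

Do three peaks prove that this happened? An idealized steady culture has only two adjacent origin classes, but cell-to-cell variation can produce three when initiation falls near division. The pattern therefore settles nothing, and you should neither discard nor halve the eight-chromosome peak.

For each culture, take the fractions of cells in the three peaks, f2, f4 and f8, from event counts rather than peak heights. Calculate 2 × f2 + 4 × f4 + 8 × f8, then average the triplicates and report their spread. This gives mean chromosomes after run-out, which may overestimate origins at sampling.

Before entering it as an absolute origin number, I would take one precaution: split a sample of each stock and run rifampicin plus cephalexin alongside. Where the means agree, use the weighted mean unchanged. Where chloramphenicol gives more, use the rifampicin value, provided its run-out is complete. I am confident in the calculation and expect any late initiation to bias it upward, but these histograms alone cannot tell you by how much.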